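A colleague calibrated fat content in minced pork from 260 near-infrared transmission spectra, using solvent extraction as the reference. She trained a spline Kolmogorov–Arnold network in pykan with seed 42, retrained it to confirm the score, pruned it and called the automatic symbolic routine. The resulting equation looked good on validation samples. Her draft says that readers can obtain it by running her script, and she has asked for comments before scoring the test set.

The claim about the script is unsupported, because only training was checked. Conversion makes a discrete choice of function on each edge and then fits constants, a process that seems sensitive to rounding-level differences. Reruns of one seed may agree closely or range from excellent to unusable, and restricting the job to one thread is no cure. She should save her present equation now, since the script may never produce it again.

The main revision is replication at two levels. She needs about ten seeds and, for at least three, about six identical repeats spread over shared and fresh processes. These must cover the poorest seed and the published one, as stability does not carry over between seeds. If the network's predictions match across repeats, any remaining scatter belongs to conversion. Every equation should be stored as it appears.

Each run also needs two small changes. A forward pass of the full calibration set through the pruned network should directly precede conversion, or pykan may use activations cached from a single mini-batch. A joint refit of the constants, about 200 steps with no sparsity penalty, should follow it. Neither guarantees success.

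For each run she should tabulate validation accuracy for both network and printed equation, the number of terms, and fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², where e comes from the equation and n from the network. Values under roughly 0.5 are rejected and counted. This boundary is provisional, and even high fidelity can hide a noticeable loss in fat prediction.

She should commit to one equation before testing. The paper should give its coefficients, seed and test score, with median, range and failures listed separately for repeats and for seeds.

I would also fit a network with Chebyshev, power or Gaussian radial edges, which is a formula from the outset. She should cross-validate the basis, seed before initialisation, and map inputs to [−1, 1] using training ranges, clipping and flagging values beyond them.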